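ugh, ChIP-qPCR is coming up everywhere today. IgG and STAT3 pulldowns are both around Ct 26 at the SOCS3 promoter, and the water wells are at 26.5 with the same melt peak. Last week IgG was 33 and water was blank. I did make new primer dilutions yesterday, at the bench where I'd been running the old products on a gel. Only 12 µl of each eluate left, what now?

This is almost certainly carryover of SOCS3 amplicon, most likely into yesterday's primer dilutions. Water at 26.5 with the same melt peak means contamination accounts for most of the signal, so this run says nothing about STAT3 binding. Your eluates may well be fine.

Leave them frozen while you troubleshoot. Discard the dilutions and the water used to make them. Away from the gel bench, wipe down with fresh 10% bleach, leave it ten minutes and rinse. Remake the primers using unopened water, filter tips and pipettes that have never handled PCR products.

Run three or four water wells each with old and unopened master mix, plus diluted input as a positive control. If only the old mix gives positive blanks, discard it. If both do, suspect the primer stocks. I'd order a SOCS3 pair today with at least one primer outside the old amplicon, so it cannot amplify the contaminant.

Once the blanks are clean, dilute 3 µl of each eluate to 12 µl and run 2 µl in duplicate, expecting Cts two cycles later than the same volume undiluted. If IgG is back in the mid thirties or undetectable, carry on. If it stays early, the eluates probably picked up amplicon too, and the new pair should rescue them without repeating the ChIP.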